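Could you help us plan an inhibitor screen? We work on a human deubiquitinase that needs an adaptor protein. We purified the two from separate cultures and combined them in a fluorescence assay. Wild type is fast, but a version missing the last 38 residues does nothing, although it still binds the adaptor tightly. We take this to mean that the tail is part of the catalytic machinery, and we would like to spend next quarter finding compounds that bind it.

You could spend that quarter targeting a segment that catalysis does not need. Your adaptor may double as a chaperone, and the shortened enzyme may be damaged when made without it. Tight binding does not exclude this. Nor does your wild-type result, since the tail may be what lets wild type recover.

Before ordering compounds, express the truncation and adaptor in the same cells. Do likewise for wild type and an active-site mutant. Purify through a tag on the enzyme's N-terminus, keep the unaggregated gel filtration peak, and measure both proteins against gel standards. Match enzyme concentrations, titrate in adaptor until the rate stops rising, and test adaptor by itself. Repeat your original assay alongside, expressing each rate relative to wild type prepared identically.

If the truncation now works, measure its kinetics and rethink the screen, because the tail probably assists assembly and its ligands might leave assembled enzyme running. If a soluble, unaggregated complex remains inactive, your rationale is stronger. Such rescue is sparsely documented, so let these preparations decide.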